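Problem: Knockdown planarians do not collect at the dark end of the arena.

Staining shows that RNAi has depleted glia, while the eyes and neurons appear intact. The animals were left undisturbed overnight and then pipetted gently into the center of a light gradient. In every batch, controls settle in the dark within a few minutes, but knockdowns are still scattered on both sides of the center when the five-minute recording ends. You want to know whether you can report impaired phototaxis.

A hasty verdict of "inconclusive, because the worms were rested" would throw away a usable result. Rest is a concern when glia-depleted animals perform about as well as controls, since their defect may emerge only after some 20 minutes of continuous shaking under a lamp. Your animals already fail after a quiet night. Rest has hidden nothing that you need for this claim, and a challenge would add little to performance that is already near chance. Analyze the existing recordings in the standard way.

1. Confirm from your records that both groups had the same arena, lighting and water temperature, and that room light was excluded.
2. Read each animal's position once a minute, on a scale that rises toward darkness. Include all the animals that never arrive, because their failure is the behavior being measured.
3. For minutes one through five, compare each group's mean with the center of the arena by one-sample t-test. Apply a Bonferroni correction. With ten tests and an overall level of 0.05, the threshold is 0.005.
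4. Estimate knockdown minus control directly, allowing for batch and for repeated observations of the same worms. A clearly negative difference supports impairment. Merely failing to differ from the center does not establish it.
5. Inspect the tracks for speed and direction. Worms that barely move may have a locomotor defect, while worms that travel normally without heading away from the light have trouble orienting.
6. Verify glial loss in the animals that were filmed.

If the direct comparison holds, report that the knockdown impairs phototaxis under resting conditions, and state whether movement was also affected. Be cautious about assigning the cause to glia. The targeted gene may act in other tissues, and neurons that look intact do not necessarily work normally.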